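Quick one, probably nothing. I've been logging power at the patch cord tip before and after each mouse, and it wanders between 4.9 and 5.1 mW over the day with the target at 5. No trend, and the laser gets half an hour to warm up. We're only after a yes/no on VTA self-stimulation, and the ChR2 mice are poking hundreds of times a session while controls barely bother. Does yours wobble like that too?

That much wobble is normal. It's ±2% with no trend, which is within the stability spec of many lasers, and repositioning the tip at the meter can produce as much. It won't affect a yes/no result with hundreds of pokes against almost none, so keep the same warm-up and logging and carry on.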